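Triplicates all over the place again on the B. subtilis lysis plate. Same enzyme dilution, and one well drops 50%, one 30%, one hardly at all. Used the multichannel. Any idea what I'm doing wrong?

Most likely the multichannel is delivering a small enzyme volume unevenly. Put 20 µl enzyme in the wells first, checking that the tips are seated and filled equally, then add 180 µl cells. Swirl the reservoir before each draw, reverse pipette to avoid bubbles, shake and read immediately.

Your existing curves should help. Different starting ODs suggest settling, clumps or lysis before the first read, while jumpy traces suggest bubbles. If the bad wells follow one channel, test it with dye and use a single-channel pipette meanwhile.

Include no-enzyme triplicates too, because B. subtilis autolyses readily once it is short of oxygen. If those also fall unevenly, wash the cells cold and use them promptly, or switch to heat-killed cells.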